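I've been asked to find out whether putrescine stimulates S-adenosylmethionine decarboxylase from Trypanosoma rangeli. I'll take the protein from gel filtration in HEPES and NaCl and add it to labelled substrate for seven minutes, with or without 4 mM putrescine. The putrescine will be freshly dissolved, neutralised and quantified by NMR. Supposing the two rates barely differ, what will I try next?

Most people would blame the putrescine stock, but mine will be fresh and of verified strength. What bothers me is giving an unfamiliar subject one short chance to respond, since slowness would then pass for indifference. Sulfonamide-resistant E. coli mutants get overlooked that way, when plates are read at two days and their colonies need nearer a week. My enzyme gets only seven minutes with its activator, so I might wrongly write it off as unregulated.

Its T. brucei counterpart seems slow to respond even to millimolar putrescine, reportedly reaching its maximum after two hours at 37°C with no change in basal rate. I can only suspect that here. I'll warm both arms without substrate for 0, 30, 60, 120 and 180 minutes, then start with substrate. If the putrescine arm climbs while the control holds, I'll make the plateau time my standard preincubation.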